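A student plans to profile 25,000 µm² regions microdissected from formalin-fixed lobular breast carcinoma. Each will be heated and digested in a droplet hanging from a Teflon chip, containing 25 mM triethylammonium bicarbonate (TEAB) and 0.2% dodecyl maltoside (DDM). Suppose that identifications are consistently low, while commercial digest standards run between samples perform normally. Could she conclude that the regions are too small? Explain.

Model answer: A failing mass spectrometer is the obvious suspect, but the normal standards argue against it. What remains untested is a remedy for surface losses, used where there is hardly any surface. Wherever the problem largely disappears and its remedy stays, any harm from the remedy goes uncompensated.

Here the Teflon probably leaves DDM little adsorption to prevent, and the detergent can itself lower identifications, by an unknown mechanism. The student might blame sample size, cut larger regions and needlessly give up spatial resolution.

Her conclusion is therefore premature. In hanging droplets, coverage can be greatest with no DDM and decline as the dose increases, although not every laboratory finds this. She should keep the area fixed and compare her recipe with 13 µL of plain 25 mM TEAB, using equal volumes, at least five matched regions each and separate searches. If coverage recovers, she should keep the small regions and drop the detergent.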